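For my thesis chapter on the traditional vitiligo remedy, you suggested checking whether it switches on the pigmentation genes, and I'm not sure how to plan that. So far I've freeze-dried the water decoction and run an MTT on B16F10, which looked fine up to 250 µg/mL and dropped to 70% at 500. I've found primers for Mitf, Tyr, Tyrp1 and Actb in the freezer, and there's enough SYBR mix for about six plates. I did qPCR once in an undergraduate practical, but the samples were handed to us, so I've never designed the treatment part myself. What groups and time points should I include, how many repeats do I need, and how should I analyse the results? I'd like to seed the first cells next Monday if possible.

I'd use four main groups: vehicle, decoction at 125 and 250 µg/mL, and 10 µM forskolin as a positive control. Skip 500, since toxicity would confuse the result, and match the DMSO across groups. Harvest at 4, 24 and 48 hours, because Mitf rises early and Tyr and Tyrp1 follow.

On Monday, seed about 100,000 cells per well in six-well plates, one well per group and time point, and treat on Tuesday with filter-sterilised decoction. Add a spare set for melanin at 72 hours, seeded at half that density, since pigment can rise without transcription changing. Do three independent runs from different passages, which gives you n = 3.

Extract RNA on columns if possible, as melanin inhibits PCR, and reverse transcribe 500 ng per sample. Measure Mitf and Actb at 4 hours and all four genes later, in duplicate. That takes 80 wells per run, leaving room for no-template and no-RT controls. Use one spare plate first to check the old primers for single melt peaks and 90 to 110% efficiency.

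For analysis, subtract Actb Ct from each target Ct, checking that Actb stays within about a cycle across groups. Compare these ΔCt values with time-matched vehicle by repeated-measures ANOVA and Dunnett's test, matching by run. Plot fold changes as 2^(−ΔΔCt), showing all three points.

If the genes stay flat, don't call the remedy inactive yet, as it might only amplify αMSH, which keratinocytes supply in skin. Find the highest αMSH dose that does nothing alone (titrate around 0.2 nM), then use your last two plates for vehicle, αMSH, 250 µg/mL decoction and both together at 72 hours. Test the interaction by two-way ANOVA on ΔCt.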